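How can a protein be present in a cell but missing from the result?

YAP1, a regulator of genes, sits loosely on chromatin. Separating cells into fractions rinses much of it into the soluble pool, while firmly anchored histones remain and make the preparation look sound.

In older Toxoplasma cysts, a membrane-associated protein lies at the periphery. Detergent is added to admit antibodies, but prolonged exposure also carries that protein away. Both procedures gain access at the expense of easily removed components.

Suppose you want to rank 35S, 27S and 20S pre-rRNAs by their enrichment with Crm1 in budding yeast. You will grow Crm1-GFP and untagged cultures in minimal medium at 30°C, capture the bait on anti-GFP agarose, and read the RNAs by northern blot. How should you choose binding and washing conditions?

| Procedure | Vulnerable attachment | False reading |
|---|---|---|
| Fractionation | YAP1 to chromatin | Mostly soluble |
| Permeabilisation | Protein to cyst edge | Moved inward |
| Pulldown | Crm1 to pre-ribosome | Never bound |

The comparison warns of underestimated binding, but the right conditions are known only from experience. The customary Tris/acetate/magnesium/Triton buffer preserves assembly-factor interactions yet can lose all three RNAs from Crm1. A phosphate buffer recovers them without additional Ran. The difference is unexplained, so copy every component.

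Use 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40 Alternative, with protease and RNase inhibitors. Bind for two hours at 4°C, wash four times, and confirm enrichment of the known cargo RNAs, 27S and 20S, before ranking anything.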